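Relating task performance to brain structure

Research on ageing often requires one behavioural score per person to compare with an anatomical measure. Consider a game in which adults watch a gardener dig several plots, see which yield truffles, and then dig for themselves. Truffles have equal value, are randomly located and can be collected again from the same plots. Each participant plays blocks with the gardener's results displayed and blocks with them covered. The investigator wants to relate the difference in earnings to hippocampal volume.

A difference score is interpretable only if it reflects the same process in everyone. Covering the results can lead a minority to dig exactly where the gardener dug, including barren plots, even after training. Their large earnings drop resembles severe forgetting although their location recall is perfect, and a few such scores can create or obscure a correlation.

Classification therefore precedes regression. Within each condition, set aside demonstrations in which every dig succeeded. Designate as copiers those who reproduce the complete set on at least half the other trials, and confirm that alternative cutoffs give similar groups.

Next, express each trial's expected loss as (1−p)M + pF. Here M counts demonstrated truffle plots omitted, F counts demonstrated barren plots repeated, and p is the chance that an undemonstrated plot pays. Calculate each person's covered-minus-displayed loss and regress it on volume with and without copiers, reporting their prevalence in both conditions.

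An association that depends on copiers may concern strategy. The comparison is descriptive, and establishing why they copy requires separate tests of location and outcome recall, along with their own accounts.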